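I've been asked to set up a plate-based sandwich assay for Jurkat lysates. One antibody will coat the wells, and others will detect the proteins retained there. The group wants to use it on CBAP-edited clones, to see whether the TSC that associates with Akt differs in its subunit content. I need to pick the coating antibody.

My instinct is anti-TSC2, but the coating is just a pulldown bait. On beads, subunit baits show nothing when Jurkat cells lose CBAP, whereas pan-Akt brings down extra TSC1. I shouldn't expect plastic to cure that.

I need to capture total Akt, then detect TSC1, TSC2 and Akt in separate wells, subtracting IgG-coated blanks. A shift in TSC1/TSC2 with TSC2/Akt level will mean that the subunit content differs. Since plates go beyond the bead evidence, I'll check one wild-type and knockout pair by blot. I'm ordering pan-Akt for the coating.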